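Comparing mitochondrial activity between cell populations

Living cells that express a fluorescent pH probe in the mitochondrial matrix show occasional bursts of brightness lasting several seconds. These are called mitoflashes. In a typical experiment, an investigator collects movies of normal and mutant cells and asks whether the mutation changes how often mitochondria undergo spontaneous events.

Each flash is an alkaline response to a transient depolarization, so:

Flash frequency = depolarization frequency × fraction producing a flash.

A nearly flashless mutant may therefore be electrically normal. To separate the factors, record the potential indicator TMRM concurrently with the pH probe SypHer. Locate rapid, reversible falls in TMRM first, then determine what share coincide with a SypHer increase in that region. Report both the frequency of falls and this share. Evidence across laboratories is inconsistent, so establish that the share is near 90% or higher in your own untreated cells.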